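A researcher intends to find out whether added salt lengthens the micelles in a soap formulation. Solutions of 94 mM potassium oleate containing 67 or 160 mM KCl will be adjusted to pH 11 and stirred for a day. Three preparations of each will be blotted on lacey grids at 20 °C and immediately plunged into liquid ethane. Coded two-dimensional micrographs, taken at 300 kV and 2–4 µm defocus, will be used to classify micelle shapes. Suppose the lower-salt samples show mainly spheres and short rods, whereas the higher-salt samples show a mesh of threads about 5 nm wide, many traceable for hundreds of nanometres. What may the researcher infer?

Plunging a thin film into liquid ethane vitrifies the water fast enough to preserve micelles close to their solution shapes. Each micrograph is a projection through that film, with defocus supplying contrast. Spherical micelles appear as dots and cylindrical ones as rods or threads. A width of about 5 nm is roughly twice the length of an oleate molecule, as expected for a single cylindrical micelle.

Threads lying at different depths can cross in projection and look joined. This would matter if the aim were to count branches or demonstrate a connected network. The question here, however, is length. Overlap may make an individual thread hard to follow at a crossing, but it cannot plausibly turn spheres and short rods into many smooth, continuous threads hundreds of nanometres long. Both samples contain the same amount of surfactant and are prepared in the same way, and coded images from three preparations support a reliable comparison.

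The change also makes physical sense. Added KCl screens repulsion between the carboxylate headgroups, letting them pack more closely. This favours cylindrical packing over highly curved end caps, so the surfactant forms fewer, longer micelles.

The researcher may infer that raising KCl from 67 to 160 mM lengthens the micelles under these conditions, converting mainly spheres and short rods into long, wormlike micelles, many extending for at least hundreds of nanometres.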